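A combined measurement can hide a large change when its components pull against each other. Faster splicing should tilt the treated-to-control RNA profile along an intron. In chromatin preparations the profile can stay flat, probably because excised introns linger and contribute the opposite slope, so the change is credited to transcription initiation alone.

Likewise, depleting dendritic cells from inflamed mouse lungs can leave their total count level. Conventional dendritic cells disappear while inflammatory ones accumulate in the same counting gate, and a successful treatment appears to have failed.

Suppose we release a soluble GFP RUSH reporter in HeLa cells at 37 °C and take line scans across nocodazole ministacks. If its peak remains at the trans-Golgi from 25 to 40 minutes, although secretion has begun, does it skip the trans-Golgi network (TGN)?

Each blurred peak also merges populations that can offset one another. TGN cargo draws it forward, while cis cargo, probably still arriving from the ER, opposes the shift as the inflammatory cells oppose the fall in count. The peak falls short, suggesting an early exit.

Cargo that appears parked at the trans-Golgi may thus already be concentrating in the TGN. Not every laboratory finds this, so test it. Follow the peak to at least 60 minutes for overlap with TGN46. Since both pools carry one fluorophore, separate them spatially, by immunogold electron microscopy of more than 15 stacks during the plateau. Insert a site for furin, which acts mainly in the TGN, and immunoblot cells and medium. Passage should give mostly intact cellular reporter and cleaved secreted reporter.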